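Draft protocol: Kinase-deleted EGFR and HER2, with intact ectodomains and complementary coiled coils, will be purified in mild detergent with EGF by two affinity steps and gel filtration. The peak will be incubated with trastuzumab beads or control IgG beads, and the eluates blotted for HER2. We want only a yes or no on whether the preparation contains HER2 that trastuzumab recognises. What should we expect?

Comments: A peak selected by size may hold several related complexes. This one could be around half EGFR homodimer despite the purification, which would matter if a bulk activity were being assigned to the heterodimer.

Here, however, the question is simply whether a HER2 epitope is present. EGFR homodimers neither bind trastuzumab nor supply a HER2 band, so they cannot create a positive result or erase one. With the ectodomain intact and folded, expect a yes. Proceed as drafted.

1. Pool the peak and divide it between the two kinds of beads.
2. Incubate, wash in detergent buffer and elute.
3. Blot for HER2, and score a band clearly above the IgG control as recognition.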